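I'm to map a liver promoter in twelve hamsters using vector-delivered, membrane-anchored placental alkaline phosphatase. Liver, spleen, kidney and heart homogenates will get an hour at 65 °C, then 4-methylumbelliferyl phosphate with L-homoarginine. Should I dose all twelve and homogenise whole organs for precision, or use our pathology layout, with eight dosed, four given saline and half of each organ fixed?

The first option equates suppressed with absent. Yet a fraction of a plentiful activity can still be large. Plant cells carrying an inducible hormone-making gene can grow better without any inducer, which only comparison with wild type reveals.

My equivalent would be hamster phosphatase outlasting the heat and inhibitor, which I'd mistake for expression outside the liver. Mouse kidney can stay highly active through both treatments. For hamsters I can only suspect it, and saline animals should settle that.

I'll take the pathology layout, subtract saline means organ by organ, and stain the fixed halves beside a known positive. High kidney activity stays probable background unless it exceeds saline and the staining agrees.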